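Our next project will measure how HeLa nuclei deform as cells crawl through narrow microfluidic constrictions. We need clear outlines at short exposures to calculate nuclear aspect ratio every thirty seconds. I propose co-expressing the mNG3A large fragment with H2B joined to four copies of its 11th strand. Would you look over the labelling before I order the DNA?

People ordinarily just repeat the native strand, but on HeLa H2B, going from one to four buys roughly a third more brightness, which will barely shorten your exposures. Order four additional arrays. In every repeat, swap the terminal Asp-Met-Met for either one or two aspartates, each with and without a phenylalanine-to-tyrosine change at residue 12. Image these four-copy constructs next to your original, normalized to a co-expressed fluorophore, and check bright cells for aggregates. Load your channels with cells carrying the brightest aggregate-free variant that outperforms the original.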